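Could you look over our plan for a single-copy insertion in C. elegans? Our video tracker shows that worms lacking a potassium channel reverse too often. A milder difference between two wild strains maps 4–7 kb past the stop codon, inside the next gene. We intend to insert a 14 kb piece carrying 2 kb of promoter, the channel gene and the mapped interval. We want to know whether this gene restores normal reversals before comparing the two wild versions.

A mapped interval arises because two strains differ in sequence there and the difference affects the trait. An enhancer that is identical in both gives no signal, however essential it is. Your map suggests that the channel is regulated from a distance, but other required elements could lie much farther out on either side. The 14 kb insertion could therefore fail even with the right gene. Find a span that works in arrays first.

1. Confirm the gene with independent alleles and complementation tests.
2. Choose overlapping fosmids reaching roughly 25–40 kb upstream and 25–40 kb downstream, including the entire neighboring gene. Keep the upstream side long even though your variant is downstream. This choice matters most.
3. Co-inject them at about 10 ng/µL each with a fluorescent marker. They can recombine within the array to rebuild the region.
4. In parallel, inject each fosmid alone, the 14 kb piece and the marker alone, since markers can shift behavior.
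5. Track at least three independent lines per mixture, with at least three assays each. Score any other phenotypes separately.
6. If only the combination rescues, shorten each end in turn. Also test a version with the channel gene disrupted, because the span carries other genes.
7. If nothing rescues, widen the span or add complex genomic carrier DNA before rejecting the gene.

These distances come from a single locus and are not known minimums. Both flanks may not be needed, and extra DNA may either supply enhancers or prevent silencing. Your trimming will show how much this gene needs. If the working span is too large to insert, compare the wild variants by editing the native locus.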